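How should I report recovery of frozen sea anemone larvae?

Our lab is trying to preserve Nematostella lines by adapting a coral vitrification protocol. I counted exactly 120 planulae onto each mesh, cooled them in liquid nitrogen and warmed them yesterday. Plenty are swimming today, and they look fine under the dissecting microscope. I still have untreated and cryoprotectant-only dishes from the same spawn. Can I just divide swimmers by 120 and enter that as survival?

Best answer: A dish of swimmers after warming contains whatever came through intact, plus any broken pieces that can still swim. Planulae are covered in cilia, so a piece carries its own propulsion. In corals, vitrified larvae can apparently crack into pieces that pass for small, healthy larvae, letting one animal score repeatedly. That evidence is limited, and I can't say whether your anemones do it, but you can check.

At 24 hours, count only those that travel forward and have the usual shape. Photograph roughly 100 per group without selecting by size, using a stage micrometer and a shallow well with a flat meniscus. From an ellipse fitted to each outline, take the long radius b and short radius c, and calculate V = (4/3)πb²c.

Now compare the distributions. Similar volumes support your calculation. If only the vitrified group is much smaller, suspect breakage and enter the percentage as "swimmer yield", alongside its median volume divided by the untreated median. Finding fewer than 120 bodies doesn't clear you, since deaths can hide splitting.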